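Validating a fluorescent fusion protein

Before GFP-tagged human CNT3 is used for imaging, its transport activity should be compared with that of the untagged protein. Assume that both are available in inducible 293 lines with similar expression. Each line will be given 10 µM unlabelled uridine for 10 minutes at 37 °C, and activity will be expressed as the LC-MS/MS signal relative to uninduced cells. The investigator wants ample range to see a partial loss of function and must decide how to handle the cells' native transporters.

Add 50 nM nitrobenzylthioinosine (NBMPR) with the uridine to induced and uninduced wells of both lines. Untagged CNT3 then reads a little over twenty times its control, and leaving out the inhibitor sacrifices little.

The broader blocker dipyridamole is a poorer choice for this purpose. At 5 µM it enlarges both uridine signals in CNT3 293 cells, but the control grows by about twice the factor, halving the reference ratio against which the fusion is judged.

Divide each line's induced signal by its own control, and proceed to imaging if the tagged and untagged ratios agree.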